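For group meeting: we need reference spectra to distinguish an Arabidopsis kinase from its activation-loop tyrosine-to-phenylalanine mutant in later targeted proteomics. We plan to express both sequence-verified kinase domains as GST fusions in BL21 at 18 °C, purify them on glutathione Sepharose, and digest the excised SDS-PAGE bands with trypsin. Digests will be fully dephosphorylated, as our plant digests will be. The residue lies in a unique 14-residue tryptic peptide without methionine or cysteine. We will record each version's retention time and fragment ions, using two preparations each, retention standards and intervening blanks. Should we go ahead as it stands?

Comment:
What we need from these preparations is a retention time and a fragment pattern for each peptide, so the question is whether bacteria will give us the same molecules that we later recover from plants. Phosphorylation is the obvious way they might differ. An active kinase domain can autophosphorylate its activation loop in BL21, and the mutant may do so to a different extent. Since we fully dephosphorylate both the reference and plant digests, though, we end up comparing the same unmodified sequences.

We do remove the phosphates after digestion, so one lying near a lysine or arginine could slow trypsin and divert some material into a longer peptide. That would matter if we were using peak areas to compare the amounts of the two proteins. For reference spectra we only need enough correctly cleaved peptide, and a purified gel band should supply plenty. Unequal expression, folding or gel extraction likewise changes the yield without changing how the peptide fragments.

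Could we mistake one version for the other? Tyrosine and phenylalanine differ by exactly one oxygen, so an oxidised mutant peptide would have the wild-type precursor mass, and gel handling can cause oxidation. Our peptide lacks methionine and cysteine, however, which removes the easiest routes. Oxidation of a tryptophan, if there is one, would put the extra mass at another position in the fragment series, and hydroxylation of the phenylalanine itself should be negligible. The doubly charged precursors sit eight mass-to-charge units apart, and the mutant should elute later.

That leaves the move from a clean digest to a plant background. The sequence is unique, so related kinases should not contribute the same peptide, and neither should GST. Our retention standards allow for chromatographic shifts, while the blanks and separate preparations would expose carryover or a swapped tube.

We can be very confident that this will give us references fit for telling the two versions apart, and we should proceed as it stands.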